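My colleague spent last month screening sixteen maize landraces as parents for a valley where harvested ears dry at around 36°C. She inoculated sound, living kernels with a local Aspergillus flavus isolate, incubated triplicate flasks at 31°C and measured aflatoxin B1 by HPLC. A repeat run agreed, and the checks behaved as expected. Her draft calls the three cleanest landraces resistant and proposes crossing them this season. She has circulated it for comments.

The work is careful, but it supports resistance only at 31°C. Her repeat shows reproducibility under conditions about five degrees cooler than the drying ears. That gap can be enough for a resistant landrace to lose its entire advantage, because the kernel's protection may give way while toxin production continues. How common this is remains unknown.

I would make approval conditional on one more experiment. She should put the three finalists and both checks at 31°C and 36°C simultaneously, changing nothing else, again in triplicate and twice over. Adding killed kernels at each temperature will help distinguish a resistant host from a heat-suppressed fungus. Spores should be counted too, although sparse sporulation cannot vouch for low toxin.

She should then model log toxin with landrace, temperature and their interaction, and prefer the landraces whose highest mean is smallest. If the checks separate at 31°C but meet at 36°C, the hot run should stay in the analysis. Should every finalist fail there, the draft ought to recommend screening more germplasm. Any preharvest claim needs field trials.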